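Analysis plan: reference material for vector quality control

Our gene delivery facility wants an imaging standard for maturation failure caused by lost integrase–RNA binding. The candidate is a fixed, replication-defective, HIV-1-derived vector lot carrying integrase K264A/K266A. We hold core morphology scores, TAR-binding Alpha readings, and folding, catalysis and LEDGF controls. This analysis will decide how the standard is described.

A hasty label of "RNA-binding defect" would name a cause these data cannot isolate. The mutated residues also bind INI1/SMARCB1, which our controls do not examine.

We will assay C-terminal domain binding to TAR and INI1 residues 183–304 in parallel, in about 100 mM NaCl, and divide each background-subtracted mutant signal by its wild-type counterpart. An RNA-specific label will require INI1 binding near wild type. We expect similar losses, although evidence for this mutant covers only the isolated domain. If both fall, the label will read "shared RNA/INI1 surface defect".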